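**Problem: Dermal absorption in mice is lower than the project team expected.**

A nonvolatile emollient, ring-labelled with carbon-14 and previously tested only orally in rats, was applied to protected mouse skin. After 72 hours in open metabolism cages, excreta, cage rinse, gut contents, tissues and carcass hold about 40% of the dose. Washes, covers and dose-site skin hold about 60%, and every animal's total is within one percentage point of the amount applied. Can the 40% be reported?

**Check:** Open cages understate absorption when animals exhale label as CO₂, which oral rat data cannot exclude for dermally dosed mice. Such a loss would leave a gap in the balance, so compare the missing fraction with the absorbed fraction. Here recovery is essentially complete, with at most about one point missing against forty absorbed. There is no room for substantial exhalation.

**Action:** Report 40% absorption from the usual sum, give the total recovery, and list washed dose-site skin separately as potentially absorbable. There is no need to repeat the work with expired-air traps.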